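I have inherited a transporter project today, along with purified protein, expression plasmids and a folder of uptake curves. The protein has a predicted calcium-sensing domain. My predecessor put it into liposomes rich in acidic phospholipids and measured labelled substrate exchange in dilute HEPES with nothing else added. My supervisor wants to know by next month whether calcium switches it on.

Most people would start with EGTA in one tube and calcium in the other. But I would then be changing the lipids' counter-charges too. With so little salt, chelation can abolish uptake, and calcium could restore it without acting on the protein.

I therefore need about 1.5 mM free Mg²⁺ on both sides of the comparison. I will Chelex-treat buffers before adding magnesium, strip the protein with EGTA and EDTA, and desalt away the EDTA. I will reconstitute with 5 mM EGTA and about 3 mM MgCl₂, and keep magnesium in every wash. Both assay buffers get 5 mM EGTA, and one also gets about 6 mM CaCl₂, with pH and free magnesium matched.

My key control is the transport domain alone. If it responds similarly, the sensor is not the explanation. I will also test a folded calcium-site alanine mutant and normalise rates to incorporated protein. I will claim regulation only if the wild type alone responds.

Vesicle destabilisation is only the inferred cause, so I would check leakage before asserting it.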